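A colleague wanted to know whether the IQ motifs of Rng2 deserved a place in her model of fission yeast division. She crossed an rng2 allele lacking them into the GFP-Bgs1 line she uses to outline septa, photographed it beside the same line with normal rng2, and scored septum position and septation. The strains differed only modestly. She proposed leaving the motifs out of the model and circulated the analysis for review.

A small difference can arise because the missing part matters little, or because something else in the strain makes up for it. Here the septum marker could be compensating. GFP-Bgs1 partially suppresses ring sliding and septation defects in cells lacking the paxillin Pxl1, and it reportedly helps this kind of rng2 mutant too. Her matched control offers no protection, since normal septa cannot become much more centered.

The rng2 evidence is thin, and constructs may differ, so she should test her own. She needs normal and mutant rng2, each with tagged and untagged Bgs1, with all other markers identical. After staining replicate cultures with Calcofluor White, she should count septa lying over 10% of cell length from the middle and tally singly septated and multiseptated cells separately.

The model should use the gap between the untagged strains. Subtracting that gap from the tagged gap gives the bias, which needs a confidence interval across replicates. A negative value indicates rescue. For now, her images do not justify dropping the motifs.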